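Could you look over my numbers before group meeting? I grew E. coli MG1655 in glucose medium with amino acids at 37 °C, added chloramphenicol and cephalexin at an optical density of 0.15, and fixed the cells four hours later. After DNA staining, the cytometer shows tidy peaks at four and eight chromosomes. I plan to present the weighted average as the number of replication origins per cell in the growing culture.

Present that average as an upper bound. Chloramphenicol stops translation almost immediately, but initiation continues longer than it does in rifampicin, so your figure could be roughly a quarter too high. The extra rounds finish, which keeps the peaks tidy.

For a reportable count, regrow the strain, add rifampicin (300 µg/ml) together with cephalexin (36 µg/ml), incubate for about four hours, and average the chromosome numbers again. Findings differ between laboratories, so give half of that culture your original treatment and check whether its cells shift toward higher peaks.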